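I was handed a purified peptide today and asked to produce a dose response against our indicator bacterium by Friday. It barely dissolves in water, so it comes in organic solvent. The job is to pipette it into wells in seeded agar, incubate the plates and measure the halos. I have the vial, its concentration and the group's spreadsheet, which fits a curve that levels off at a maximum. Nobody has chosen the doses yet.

My instinct is to start high and dilute only if I see something. That assumes poor solubility can do no worse than flatten the response. But with a peptide like this, a halo can be largest at a small dose and gone at ten times that amount. An empty plate would leave my question unanswered.

I will therefore begin with 0.05, 0.5, 5, 50 and 100 µg, holding the volume fixed and noting each concentration. The middle wells need room too, since they might clear the most. Next I will fill in doubling steps on either side of the winner, particularly in any gap where activity stops. If the top wells are blank, I will repeat them alongside a working dilution from that vial. A halo from the dilution alone would rule out spoiled material and an insensitive lawn.

This behavior has little evidence behind it and no known cause, so my plates must decide. I will graph every dose and report where inhibition starts, peaks and ends. I will consider the spreadsheet's curve only if there is no decline.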